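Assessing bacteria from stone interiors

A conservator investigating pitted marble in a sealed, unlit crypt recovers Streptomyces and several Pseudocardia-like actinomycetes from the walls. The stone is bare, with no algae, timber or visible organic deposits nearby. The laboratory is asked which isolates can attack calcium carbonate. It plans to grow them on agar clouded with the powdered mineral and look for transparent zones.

The telling detail is how little organic carbon reaches these walls, which makes them resemble a cave. In cave Streptomyces, glucose can promote clearing on dilute nutrient agar yet suppress it on minimal agar. Adding sugar to every plate to encourage acid production may therefore conceal most dissolvers.

The primary medium should be an asparagine minimal agar containing 2 g/l CaCO₃ and no added sugar. Its companion is identical apart from 5 g/l glucose, which some isolates may require. Each isolate is spotted on both and held at 28°C for four weeks alongside uninoculated plates. Growth and clearing are recorded separately, and the fraction clearing either medium is reported as a minimum.

The evidence for suppression is limited, and it may not extend to masonry or to other genera. The paired plates provide the check: within each genus, count isolates that clear only without glucose and compare them with those that clear only with it. A halo demonstrates capacity in culture, so attributing the pits to an isolate requires further evidence.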